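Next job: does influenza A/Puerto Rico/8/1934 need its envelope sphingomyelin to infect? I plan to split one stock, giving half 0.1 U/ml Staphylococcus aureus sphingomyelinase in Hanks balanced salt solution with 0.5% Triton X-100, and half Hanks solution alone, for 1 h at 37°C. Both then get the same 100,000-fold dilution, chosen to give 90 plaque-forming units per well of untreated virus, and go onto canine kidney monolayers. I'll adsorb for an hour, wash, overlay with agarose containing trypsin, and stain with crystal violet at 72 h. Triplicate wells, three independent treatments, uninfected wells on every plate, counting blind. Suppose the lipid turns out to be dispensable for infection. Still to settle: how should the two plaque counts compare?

Only the enzyme half receives Triton X-100. At 0.5%, roughly thirty times its critical micelle concentration, an hour at 37°C will dissolve the viral envelope whether or not sphingomyelin matters. The later dilution protects the monolayers but cannot reassemble the virions. Adding Triton to the control would just inactivate both halves, so the fix is to omit it, since the enzyme can act on intact membranes, and compare active with heat-inactivated enzyme in identical buffer.

As written, the counts will differ even with a dispensable lipid, falsely suggesting a requirement. Expect about 90 plaques per control well and essentially none from the treated half.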